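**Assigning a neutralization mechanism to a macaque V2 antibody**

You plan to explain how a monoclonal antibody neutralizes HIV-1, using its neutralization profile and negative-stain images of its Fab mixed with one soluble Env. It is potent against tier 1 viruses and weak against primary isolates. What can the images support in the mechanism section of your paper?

Image the Fab on stabilized CH505.N156Q SOSIP before proposing trimer destruction. Some V2 Fabs occupy only lone protomers with one HIV-1 or SIV Env, yet form intact complexes with this one. A gain in potency on N156 glycan loss is a further reason to try it.

**Prepare the Env.** Use the version with a chimeric gp41, E64K and A316W. Certain N156 mutants have weak PGT145 binding and extra non-native particles, so test binding before PGT145 purification and inspect the trimers by EM before adding Fab.

**Form the complex.** Keep 10 µg of trimer and 36 µg of Fab in 100 µL overnight at 22°C. Dilute, fix for 5 minutes with 0.08% glutaraldehyde, quench with Tris, concentrate and stain.

**Control for decay.** For each Env, count protomers after equal incubation with and without Fab. An excess with Fab supports dissociation of that soluble construct.

**Write the claim.** If CH505.N156Q gives intact complexes, describe that binding mode and leave general trimer destruction out of your proposed mechanism.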